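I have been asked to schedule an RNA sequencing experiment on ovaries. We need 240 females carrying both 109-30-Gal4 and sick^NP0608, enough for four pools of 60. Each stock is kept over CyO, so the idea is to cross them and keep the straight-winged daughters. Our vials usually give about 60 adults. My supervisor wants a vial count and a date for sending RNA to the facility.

I should hold off on the booking and recommend a different genotype. The driver 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so I have to count it as a *sick* mutant chromosome. The usual one third would suggest 24 vials. But every straight-winged daughter would have both copies of *sick* impaired, and I expect about zero however many vials I set.

Here is my order of work.

1. I will write the host gene into the crossing scheme. For an unmapped replacement driver, I would use splinkerette PCR: digest genomic DNA with BstYI, ligate adaptors, run two nested PCR rounds, and sequence the flank.
2. I would confirm any new assignment by testing complementation against a lethal allele and comparing expression with an independent Gal4 insertion in that gene. For 109-30-Gal4, both already point to *sick*.
3. I have no progeny counts or lethal stage for this pair, so rare survivors are possible. I can check with a small cross, as I must for any other allele. Under full viability, the chance of no straight wings among n adults is (2/3)^n. Finding none would put their frequency below about 3/n with 95% confidence.
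4. I will expand only a cross whose desired class survives. With viability v relative to curly siblings, its fraction is f = v/(2 + v). Collecting N females at A adults per vial takes 2N/(Af) vials on average, which is 8/f for us.
5. If the aim is to see how reduced *sick* changes transcription, I will propose driving *sick* RNAi, restricted to adults with temperature-sensitive Gal80. Control pools must carry the same driver, since its carriers already have one impaired copy of a gene that acts in follicle stem cells.

The facility can have a date once we agree on the new cross.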